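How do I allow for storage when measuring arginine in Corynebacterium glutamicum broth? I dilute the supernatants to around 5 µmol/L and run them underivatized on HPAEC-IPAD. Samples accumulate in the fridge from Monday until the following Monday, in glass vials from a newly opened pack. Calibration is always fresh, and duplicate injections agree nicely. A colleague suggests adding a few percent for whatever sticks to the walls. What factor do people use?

Don't add anything, because your results are more likely too high already. New, unwashed glass gives a peak almost exactly where arginine emerges, and it grows in the fridge. After a week it can be worth a couple of µmol/L, or about half again on top of your samples. Fresh calibration misses that growth, and duplicate injections simply reproduce it.

Fill some of your vials with pure water and refrigerate them from Monday to Monday. Run them beside freshly filled vials and water in polypropylene. Convert each peak to apparent arginine, b. Your percentage bias is about 100 × b/C, with C the true concentration in the vial. Do measure it, since the substance is unidentified and suppliers may differ.

The simplest fix is polypropylene throughout. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Repeat the stored blanks afterward, because washing is not known to protect during storage.

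Also run uninoculated medium, alone and spiked at three levels, aiming for 90–110% recovery.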